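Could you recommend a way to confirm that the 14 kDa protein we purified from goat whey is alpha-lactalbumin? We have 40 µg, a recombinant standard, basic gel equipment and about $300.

I would send a gel band to a proteomics core for tryptic LC-MS/MS, which establishes identity directly and often costs $100 to $250 at academic rates. Get a quote first.

- Run 2 µg, reduced, on a 15% gel, leaving empty lanes between it and the standard to avoid carryover.
- Stain with fresh Coomassie and cut the band with gloves and a clean blade to limit keratin.
- Request a search against Capra hircus, and tell the core the standard's species. Bovine milk proteins appear on contaminant lists, so ask them not to filter these out.
- Look for alpha-lactalbumin as the dominant hit, with several distinct peptides.

If no core is affordable, use the calcium shift. Run 1 to 2 µg each of sample and standard on a native gel, with either 2 mM calcium chloride or 5 mM EDTA added, keeping the two conditions well apart. Alpha-lactalbumin binds calcium tightly, so a matching mobility change is good supporting evidence, though short of proof. A tag or species difference may offset the standard.

Doing both uses under 10 µg. A western is worthwhile only if you can borrow an antibody that recognises the goat protein. With a monoclonal, run your sample both reduced and nonreduced, since a condition that detects the recombinant standard may still miss the natural protein.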